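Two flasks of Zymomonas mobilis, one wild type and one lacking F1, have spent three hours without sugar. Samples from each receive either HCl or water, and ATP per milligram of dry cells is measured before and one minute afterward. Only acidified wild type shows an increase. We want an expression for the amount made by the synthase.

Let R be the mock-corrected ATP increase, S the part requiring intact synthase, and B everything else. Then

R(wild type) = S + B(wild type), and R(mutant) = B(mutant).

Subtraction gives S + B(wild type) − B(mutant), which equals S only when the backgrounds match. Deleting F1 can also cripple substrate-level phosphorylation, shrinking B(mutant) and inflating the answer. Nor is B necessarily zero, since a metabolically competent FO deletion can respond to acid.

Therefore, test both deletions and give every starved strain a parallel 5 mM glucose pulse. Estimate S, provisionally, only from a mutant whose glucose response matches wild type.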